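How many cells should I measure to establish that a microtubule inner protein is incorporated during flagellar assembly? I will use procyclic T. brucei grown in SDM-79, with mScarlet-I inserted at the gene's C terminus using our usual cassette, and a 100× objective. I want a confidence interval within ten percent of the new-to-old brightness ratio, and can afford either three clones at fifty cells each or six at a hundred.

Every clone in either design would carry the same modification. Replication reduces the uncertainty from things that vary between samples, but a change caused by the labelling itself is repeated in all of them.

Your cassette puts a fluorescent protein on one end of the target and displaces the gene's 3′ untranslated region (UTR), a common site of regulation in trypanosomes. Should that release a normally late protein into growing flagella, six hundred cells would give you a tight interval around one, and a confident but mistaken claim of early incorporation.

This can happen in T. brucei. Two related proteins of the ponticuli, bridges found only inside mature flagellar doublets, lose their normal preference for the old flagellum when tagged C-terminally, yet still reach the axoneme. Loss of the UTR and interference with binding partners are both possible, untested explanations. Your ratio therefore applies only to the fusion until something independent confirms it.

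I would take the smaller design and spend the savings on three N-terminal clones, also with mScarlet-I, that retain the native 3′ UTR. Choose cells with two kinetoplasts and one nucleus, subtract background, and calculate new-to-old intensity per unit length. Plot it against new flagellum length without pooling the constructs. If both sit near one, incorporation during assembly is supported, and further cells will buy useful precision. If they disagree, put the remaining effort into antibody staining of wild-type cells.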